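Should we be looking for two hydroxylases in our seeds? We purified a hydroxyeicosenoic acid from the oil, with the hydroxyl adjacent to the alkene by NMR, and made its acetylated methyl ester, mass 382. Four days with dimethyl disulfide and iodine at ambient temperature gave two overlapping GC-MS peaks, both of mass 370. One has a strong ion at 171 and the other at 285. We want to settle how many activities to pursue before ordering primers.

Pairs like this arise when one allylic acetate loses acetate, probably through an allylic cation, and gains a methylthio group at either end of the three-carbon unit. A double bond remains, and the mass falls by 12. These thioethers dominate even after four days, while tris(methylthio) products, 464 for you, stay minor. Counting peaks therefore cannot count enzymes.

Subtract 86 from each fragment to get the flanking groups. Your values, 85 and 199, fit a hexyl tail and the ester side of a single unit spanning C12 to C14. The parent could be the 12-hydroxy-13-ene, the 14-hydroxy-12-ene, or both.

Before ordering anything, hydrogenate fresh oil over Adams' catalyst, then hydrolyze, acetylate and methylate. Read the oxygen position from the alpha-cleavage ions. The double bond joined the unit's other two carbons. If you find just one position, these data give no reason to seek a second enzyme.

You can also derivatize the free alcohol for one day, which gives mainly the normal bis(methylthio) adduct. Avoid acetonitrile/HCl afterward, because it destroys that adduct and leaves mostly thioethers again.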